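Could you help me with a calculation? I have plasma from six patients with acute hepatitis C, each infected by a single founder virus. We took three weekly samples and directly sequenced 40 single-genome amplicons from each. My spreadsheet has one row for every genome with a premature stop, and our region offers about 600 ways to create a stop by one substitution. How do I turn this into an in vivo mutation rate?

Your rows represent genomes, and you need mutation events. Stop-bearing genomes can persist and be copied, so adding rows may count one event repeatedly.

1. Check tryptophan codons for surplus guanine-to-adenine changes in APOBEC3 contexts. If there is a surplus, estimate those sites separately, merging their repeats only where common descent is supported.

2. Call the other stops against each founder consensus. Sort by patient, position and substitution, ignoring the week. The number of distinct combinations is N.

3. Total the stop opportunities in every genome, identical or otherwise. Before any site exclusions, your T is about 720 × 600 = 432,000.

4. Compute μ = 3N/T per nucleotide per cycle, which assumes equally likely substitutions, and attach an exact Poisson interval.

5. Show the repeats and the row-based estimate alongside it.

Merging is safe at your depth. For μ near 0.00003, you expect 600 × (120 × 119/2) × (μ/3)², or about 0.0004, coincidental pairs per patient. Treat your answer as probably somewhat high, since unrepeated stops may also be inherited and reverse transcription adds errors.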